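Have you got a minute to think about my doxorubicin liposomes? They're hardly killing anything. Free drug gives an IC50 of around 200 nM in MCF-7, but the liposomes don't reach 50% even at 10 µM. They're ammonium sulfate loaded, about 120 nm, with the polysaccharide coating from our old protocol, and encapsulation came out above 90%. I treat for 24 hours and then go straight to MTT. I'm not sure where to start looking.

Most likely the doxorubicin is still inside the liposomes. Ammonium sulfate loading holds it very tightly, especially in saturated lipid and cholesterol, so weak killing at 24 hours is common even with a good preparation. I'd first treat for 72 hours, with free drug and empty coated liposomes alongside.

On the same plate, include liposomes whose drug you've deliberately released, for example by heating in a little isopropanol and diluting well, with a matching solvent control. If that restores potency, the drug is fine and delivery is the limit. If it doesn't, recheck the dose by absorbance near 480 nm after lysis in acidified isopropanol. High encapsulation doesn't account for material lost during coating and washing.

The other real possibility is that the coating limits uptake, so compare coated and uncoated particles. If it's hyaluronan, MCF-7 has fairly modest CD44, and MDA-MB-231 is a better test. Imaging live cells at 4 and 24 hours helps here. Cytoplasmic dots with dark nuclei suggest uptake without release, while little signal suggests poor uptake, although encapsulated doxorubicin is strongly quenched and a lipid dye is more reliable.

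Wash before adding MTT and include drug-only blanks, since doxorubicin adds some background. If killing is still weak at 72 hours and you need potency in culture, try a more fluid lipid such as egg PC, accepting faster leakage in serum.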